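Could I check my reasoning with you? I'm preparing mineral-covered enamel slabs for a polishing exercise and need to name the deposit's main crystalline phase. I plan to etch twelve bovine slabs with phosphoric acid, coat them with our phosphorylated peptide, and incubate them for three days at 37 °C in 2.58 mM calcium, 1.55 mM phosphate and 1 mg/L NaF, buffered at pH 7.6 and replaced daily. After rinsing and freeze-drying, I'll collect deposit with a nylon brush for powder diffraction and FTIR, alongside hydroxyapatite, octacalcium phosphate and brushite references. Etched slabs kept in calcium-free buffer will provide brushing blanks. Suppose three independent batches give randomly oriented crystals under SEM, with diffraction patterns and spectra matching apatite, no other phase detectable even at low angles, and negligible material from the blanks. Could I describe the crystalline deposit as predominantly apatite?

Consider what happens to calcium and phosphate as they reach the coated enamel. At pH 7.6 and 37 °C, this solution is supersaturated with respect to apatite. The ions may first gather as amorphous mineral or octacalcium phosphate, but they have three days to mature, with daily replenishment and a little fluoride favoring apatite. That makes apatite plausible, though we still need the measurements to exclude a lingering precursor.

Octacalcium phosphate is the most convincing mimic, because much of its diffraction pattern overlaps that of apatite. Its distinguishing reflection lies near 4.7 degrees two-theta with copper radiation, and we have looked at low angles with a reference for comparison. Brushite would give distinct peaks and infrared bands. Small amounts of either could escape detection, but that would not overturn the word predominantly.

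Next, could we be measuring the slab itself? Enamel is already apatite, and etching leaves fragile crystallites that brushing might dislodge. However, we analyze detached material, and etched blanks brushed the same way yield almost nothing. Deposit could carry away a few enamel fragments, but these are unlikely to dominate the powder. The random orientation is no objection either, since we are naming a phase without claiming enamel-like organization.

Could the mineral change before measurement? Rinsing might dissolve or convert a little precursor, but freeze-drying limits further reaction and avoids the heat that could collapse octacalcium phosphate. The dried deposit is also the relevant material for preparing these slabs. Amorphous mineral could remain underrepresented in diffraction, but our claim covers only the crystalline portion. Likewise, fluoride or carbonate may enter the lattice, and the general name apatite accommodates both. Whether the peptide caused the deposition does not affect that name.

Given those results, I would go ahead as planned and describe the crystalline deposit as predominantly apatite. I am confident in that reading, with only a small risk that substrate contamination or an undetected phase accounts for much of it.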